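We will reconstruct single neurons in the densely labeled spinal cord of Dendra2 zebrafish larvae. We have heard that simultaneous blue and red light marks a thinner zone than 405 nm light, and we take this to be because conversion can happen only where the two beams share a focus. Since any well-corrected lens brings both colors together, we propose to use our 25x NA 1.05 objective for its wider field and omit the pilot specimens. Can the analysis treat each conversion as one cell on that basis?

It cannot. The shared focus is a possible explanation for the confinement, and it does not guarantee performance with another lens. Objectives of NA 1.05–1.25 give zones roughly two to three times as wide as the 60x NA 1.30 silicone objective, although aperture may not be the cause, since magnification, design and delivered power also differ. Our shortcut could lose much of the advantage over 405 nm and put neighbors' processes into the reconstructions.

We will therefore convert with the 60x lens, keeping targets near the coverslip. We will apply 473 nm at 2–4 µW and 635 nm at 1–2 mW together, measured at the sample, over a 4–5 µm circle at 2 µs per pixel for several seconds to a minute.

The pilot stays. Several cells in a spare larva will be converted by each method at working depth, to equal, unsaturated red brightness, and compared in side views. Two clean results will mean using 405 nm, and two spreading results will mean trying shallower cells. If only blue and red light spares the neighbors, we will adopt it.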